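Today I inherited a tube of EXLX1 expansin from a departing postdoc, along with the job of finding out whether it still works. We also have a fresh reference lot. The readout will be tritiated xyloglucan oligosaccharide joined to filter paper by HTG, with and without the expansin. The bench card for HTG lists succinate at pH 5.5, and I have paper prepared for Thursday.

That card suits HTG alone. At pH 5.5 even good expansin hardly stimulates, so I might discard a working tube. I expect most stimulation at 4.5 and some at 6 and 6.8, but support is limited, so I'll scan all four with the fresh lot. The highest reproducible ratio of blank-subtracted counts, expansin over buffer, decides where I test the inherited sample, provided counts stay well above background. Bovine serum albumin goes into everything at 0.33 mg/ml, because it masks nonspecific protein effects while leaving expansin's effect intact.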